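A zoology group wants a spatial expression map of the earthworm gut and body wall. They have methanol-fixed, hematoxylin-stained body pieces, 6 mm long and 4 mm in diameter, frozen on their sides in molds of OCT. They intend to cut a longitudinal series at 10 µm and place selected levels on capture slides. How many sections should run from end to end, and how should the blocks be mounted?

The mounting method follows from how a blade passes through a cylinder.

Take a straight piece of diameter d and length L. When it lies parallel to the cutting plane, both ends occupy the same depths, from 0 to d. Cutting at thickness t then gives d/t sections.

Now suppose that it froze at a small angle θ. One end still occupies depths 0 to d, but the other is deeper by about L tan θ. A section contains both ends only where those ranges overlap. The overlap is d − L tan θ, so the number of full-length sections is

N ≈ (d − L tan θ)/t.

Comparing this with d/t shows that the fraction lost is (L/d) tan θ. The ratio of length to diameter therefore decides whether a slight tilt matters. A threadlike specimen thirty times longer than it is wide loses every full-length section by two degrees. Aligning the block face cannot help, because the tilt is inside the block. Such a specimen is worth re-embedding on a bed of OCT already cut flat on the chuck.

These earthworm pieces, however, are 4 mm across, making L/d only 1.5. A level piece gives 4,000/10 = 400 sections. At two degrees, the ends differ in depth by about 210 µm, leaving roughly 380. The loss is about five percent, and it falls among the grazing cuts at the top and bottom. Re-embedding would add handling for very little gain, so the usual procedure is right:

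1. Attach the molded block to the chuck with OCT.
2. Let it reach cutting temperature.
3. Align its face with the blade and lock the head.
4. Trim until stained tissue appears.
5. Cut at 10 µm, recording the section order, and put the desired levels on capture slides.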